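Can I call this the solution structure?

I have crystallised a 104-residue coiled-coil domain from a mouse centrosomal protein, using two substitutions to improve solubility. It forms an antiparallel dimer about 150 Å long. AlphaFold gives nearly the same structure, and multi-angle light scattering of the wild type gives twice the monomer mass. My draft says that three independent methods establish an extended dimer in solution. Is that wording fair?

Best answer: Not yet, because none of them measured shape in solution. If each chain doubles back, you get a four-helix bundle about 75 Å long with exactly the same mass. Rival helix packings are close in energy, so crystallisation and AlphaFold can both pick one that the dissolved protein does not use.

First measure the masses of wild type and mutant over a tenfold concentration range, since your substitutions could alter assembly. Then collect size-exclusion-coupled small-angle X-ray scattering (SEC-SAXS) where the wild-type dimer dominates.

Read the length from the maximum dimension of the distance distribution, P(r). Next, plot ln[qI(q)] against q², where I is intensity and q is the scattering vector magnitude. The cross-sectional radius is Rc = √(−2 × slope), using the straight region with qRc below about 1.3.

Roughly 150 Å and 8–9 Å would support your draft. Roughly 75 Å and 10–14 Å would suggest paired hairpins. Confirm by fitting complete models of both to the whole curve. Meanwhile, write that the prediction resembles the crystal dimer and the solution architecture is untested.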